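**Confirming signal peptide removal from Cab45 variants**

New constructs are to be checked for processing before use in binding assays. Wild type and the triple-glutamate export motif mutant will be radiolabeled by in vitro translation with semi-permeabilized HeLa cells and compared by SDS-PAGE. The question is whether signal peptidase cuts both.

1. Run protease-protected samples with and without PNGase F, because mobility alone misleads. In vitro, this mutant is cleaved, yet its intact sequon goes unglycosylated.
2. Verify that wild type drops, to validate digestion.
3. Inspect your mutant's shift, since labs disagree and some acidic mutants retain glycans. Equal drops indicate retention. Little or no drop, with digested bands aligned, indicates cleavage without glycosylation.
4. Unless the glycan is retained, take Asn-to-Gln versions of both into binding assays, so that only the motif differs.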